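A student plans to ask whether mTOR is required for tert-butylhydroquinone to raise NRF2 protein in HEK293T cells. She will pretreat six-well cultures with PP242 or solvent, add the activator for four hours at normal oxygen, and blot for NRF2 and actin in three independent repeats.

**Would blocked induction establish a need for mTOR?**
No. In these cells, PP242 prevents drug-induced NRF2 accumulation, but Torin1, rapamycin, and serum and amino acid deprivation spare it.

**What explains the mismatch?**
Another PP242 target is likely, although fuller mTORC1 inhibition remains possible.

**What should she do?**
Laboratories disagree, so she should test all four treatments beside vehicle, with and without activator, confirming inhibition with phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473. She should name mTOR only if Torin1 also blocks induction and genetic loss of mTOR signaling agrees.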